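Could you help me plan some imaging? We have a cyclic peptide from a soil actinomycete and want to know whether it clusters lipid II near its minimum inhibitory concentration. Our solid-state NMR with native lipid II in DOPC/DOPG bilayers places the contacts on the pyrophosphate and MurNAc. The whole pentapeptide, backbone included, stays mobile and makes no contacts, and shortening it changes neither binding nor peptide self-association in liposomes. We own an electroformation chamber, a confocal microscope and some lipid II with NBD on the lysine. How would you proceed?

Most people would start by putting the lysine-labelled lipid II into giant vesicles, and for your peptide that is the right choice. That probe can give a false negative when a ligand uses the stem, a possibility that neither a micelle model nor a mobile lysine side chain excludes. Your evidence comes from bilayers, covers the backbone, and shows that the stem can be shortened without effect. You have no need to synthesise a tail-labelled version.

1. Mix DOPC with about 0.4 mol% of your probe, dry it onto the electrodes, and electroform vesicles in 300 mM sucrose. Protect them from light.
2. Coat your slides with BSA so that the vesicles do not burst on the glass.
3. Dilute the peptide in 300 mM glucose to give final concentrations on both sides of its minimum inhibitory concentration. Include a sample with no peptide.
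4. Add the vesicles to these solutions on the slides. The denser sucrose inside will carry them to the bottom.
5. Excite at 488 nm and collect stacks, keeping incubation times and microscope settings constant. Look for bright patches that are absent from the untreated sample, and note the concentration at which they begin.
6. Repeat in 1:1 DOPC/DOPG, with and without 1 mM calcium, before relating the result to bacteria. Membrane charge and calcium can change what a peptide does at the surface.
7. If you also want to claim that the peptide oligomerises on its target, check whether your self-association data already show that. Otherwise, measure solid-state NMR transfer between separately nitrogen-15- and carbon-13-labelled peptide, using 0.5 mol% native lipid II to limit contacts from crowding. Include membranes lacking lipid II.

Patches that first appear near the inhibitory concentration would be consistent with a role in antibacterial activity, though they would not prove a killing mechanism.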